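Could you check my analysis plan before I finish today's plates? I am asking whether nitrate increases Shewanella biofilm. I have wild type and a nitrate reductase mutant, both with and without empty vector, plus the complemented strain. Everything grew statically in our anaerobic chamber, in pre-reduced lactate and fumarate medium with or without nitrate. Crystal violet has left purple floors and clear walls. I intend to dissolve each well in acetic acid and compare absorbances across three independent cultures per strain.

Your plan is sound, and one reading per well will answer the question.

Totals become misleading when cultures standing in air build a heavy ring at the liquid surface. An empty plasmid can enlarge that ring until it conceals a twofold response originating on the oxygen-poor floor. In that case, the two regions must be assessed before they are dissolved together. Your cultures grew without oxygen and their walls are clear, so the total already represents the floor.

Add an equal volume of 30% acetic acid to every well, cover the plate for 15 minutes, and mix. Transfer equal aliquots to a fresh plate and read at 590 nm, diluting any that exceed the reader's linear range. Subtract uninoculated wells that went through the same staining.

Average technical replicates, then calculate the ratio with and without nitrate for each independent culture. Compare those ratios between plasmid-free wild type and mutant to test the gene's role. Then compare the complemented strain with the empty-vector mutant to test rescue.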